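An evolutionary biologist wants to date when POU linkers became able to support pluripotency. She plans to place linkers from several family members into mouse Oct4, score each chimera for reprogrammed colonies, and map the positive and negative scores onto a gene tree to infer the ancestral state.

Each score reflects everything transplanted. If a donor's adjoining basic cluster is k residues longer than Oct4's, counting backward without gaps transplants k cluster residues too. Even one might abolish weak activity, so the tree could track cluster length and misdate the linker's function.

Therefore, align complete clusters at both ends, gapping the shorter internally. Stop donor sequence before its cluster and retain all of Oct4's, whatever length results. Evidence is limited to one paralog pair, so test disputed residues both ways at matched expression before scoring any branch negative.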